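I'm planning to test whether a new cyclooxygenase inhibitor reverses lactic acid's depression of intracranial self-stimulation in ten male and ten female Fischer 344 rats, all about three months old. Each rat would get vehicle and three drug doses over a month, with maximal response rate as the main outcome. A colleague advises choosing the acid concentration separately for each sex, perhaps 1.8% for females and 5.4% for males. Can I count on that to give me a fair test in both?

It is a reasonable way to give your drug something to reverse in both sexes, but don't adopt those numbers without a pilot. In young Fischer 344 rats, 1.8% lowers maximal rate (Rmax) in females but not males, and 5.4% gives males a similar drop. Results differ between labs, though, and your males might need less.

What you gain is a comparable fall in Rmax, which need not mean equal pain. Other measures can still differ: 1.8% raises the frequency needed for half-maximal responding (EF50) in males, but not consistently in females.

Here is how I would proceed.

1. Train until Rmax and EF50 stay within 15% of their means for five sessions. Save these values as each rat's original baseline.

2. Give a few rats of each sex intraperitoneal saline, then 0.9% acid, then 1.8%, at 1 ml/kg on separate days. Record both measures before and after each injection.

3. Go higher in small steps only where the drop is inadequate. Keep 5.4% away from the females, since limited evidence suggests that one injection can nearly abolish their responding, with recovery incomplete two weeks later.

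4. Compare every new baseline with the original, and postpone testing until the rat is back. A percentage calculated within one session hides lasting depression.

5. If one concentration depresses both sexes similarly, partially and reversibly, use it throughout. Otherwise, take your colleague's approach, with the concentrations that gave similar drops in your pilot.

6. Include ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, as a positive control. It counters the fall in Rmax in both sexes.

If you end up with two concentrations, a difference in drug effect could come from either sex or stimulus strength. In that case, analyze the sexes separately and judge your inhibitor against vehicle within each.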